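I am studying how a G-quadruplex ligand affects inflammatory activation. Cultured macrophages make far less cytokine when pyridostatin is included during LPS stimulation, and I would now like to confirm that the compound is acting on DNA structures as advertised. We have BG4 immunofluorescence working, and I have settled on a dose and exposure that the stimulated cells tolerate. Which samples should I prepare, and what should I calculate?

Most people would reproduce the cytokine experiment and stain LPS against LPS plus ligand, but that design can give a false negative. When LPS arrives first or simultaneously, the extra BG4 signal produced by pyridostatin can disappear almost entirely. Simultaneous treatment still blunts cytokine induction, so a flat stain need not mean an inactive compound. Why the signal disappears is unresolved.

Make your main samples unstimulated macrophages treated with pyridostatin or vehicle. Carry over the cells, concentration and exposure time from the functional work. After measuring intensity in individual nuclei, calculate R = mean with ligand / mean with vehicle for each of three independent experiments. An R that stays above one supports stabilization.

If you have room, include the two LPS conditions as a secondary comparison. The interaction has little evidence behind it beyond a single cell line, and this will reveal whether yours shares it.

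Report a positive result as stabilization in your cells at your working dose. Whether the structures remain elevated during stimulation, and whether they explain the cytokine loss, are separate questions.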